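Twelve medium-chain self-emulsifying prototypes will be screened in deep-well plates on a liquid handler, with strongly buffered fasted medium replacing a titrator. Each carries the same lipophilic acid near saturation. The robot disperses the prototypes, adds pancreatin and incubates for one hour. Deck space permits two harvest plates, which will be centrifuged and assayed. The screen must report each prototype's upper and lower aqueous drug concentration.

Plate A will be harvested just before enzyme dispensing, when drug in fine droplets still counts towards the supernatant. Plate B will be harvested into lipase inhibitor 5 minutes after dispensing, timed separately for each column. A final-hour harvest is unsuitable as the lower bound, because drug lost early to dense oil and precipitate can partly return by then.

Both plates will receive an identical spin, with aspiration set above the oil that settles over the pellet. Unspun aliquots will supply totals. Percent aqueous will equal 100 × supernatant concentration / total concentration, adjusted for reagent dilution. Prototypes with different loadings will be compared by absolute concentration.

This timing has been established for only one acid and its salts. Representative wells will therefore first be followed through dispersion and at 5, 10, 15, 30 and 60 minutes, and plate B moved to the observed minimum. Any prototype lacking a near-total A and a clearly lower B will receive a full profile. Surfactant-rich prototypes may show only a slight decline.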